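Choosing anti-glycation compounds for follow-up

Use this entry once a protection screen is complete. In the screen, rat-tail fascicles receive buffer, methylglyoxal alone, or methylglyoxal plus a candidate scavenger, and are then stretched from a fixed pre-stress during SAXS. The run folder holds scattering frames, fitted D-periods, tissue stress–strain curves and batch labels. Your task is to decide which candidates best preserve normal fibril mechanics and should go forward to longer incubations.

1. Tabulate the period at pre-stress, D₀, for every arm before ranking anything. This step matters most. Methylglyoxal can cut D₀ by 1–2 nm, while untreated fibrils extend only slightly more than 2 nm to yield. A ranking on (D − D₀)/D₀ therefore mixes protection of the starting period with effects on the period reached under load. Use ordinary strain if all shifts are negligible beside the buffer arm's extension.

2. Where D₀ has shifted, overlay all curves as stress versus absolute D. Other normalisations fail because D − D₀ retains the offset, and the buffer arm's D₀ makes some taut fibrils appear compressed.

3. Record D at tissue yield, defined by a 0.2% strain offset, so that all arms share an endpoint. Inspect those frames. Peaks widen after yield and may separate in treated fascicles. Fit a separated peak with two Gaussians, since one value cannot represent both loaded and relaxing fibrils.

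4. For each arm minus buffer, report Δextension = ΔD_yield − ΔD₀, with a confidence interval on each term and percentage strain alongside. This shows what a compound protects. Two shifts can cancel, so normal extension alone does not establish protection.

5. Find the greatest slope of smoothed fibril stress versus D, in MPa/nm. Fibril stress is tissue stress divided by about 0.74, assuming negligible matrix load. We prefer this stiffness because modulus multiplies it by D₀ and so carries a small baseline effect.

6. Fit all comparisons with batch as a factor. Stress can differ by a third between batches, enough to reorder candidates.

7. Advance the compounds that keep D₀, yield D and stiffness closest to buffer values. Treat strain as supporting information about extension from the mounted state, and do not infer equal molecular strain from equal D.

The expected shortening rests on sparse evidence at unphysiologically high doses. Check it against the methylglyoxal-only arm in every screen.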